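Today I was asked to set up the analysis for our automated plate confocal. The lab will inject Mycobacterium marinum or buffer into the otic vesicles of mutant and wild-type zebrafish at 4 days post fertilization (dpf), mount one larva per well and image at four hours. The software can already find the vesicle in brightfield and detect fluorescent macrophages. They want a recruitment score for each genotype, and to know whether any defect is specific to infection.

The age decides my mask. At 3 dpf I could use the vesicle outline as it stands. At 4 dpf macrophages enter less readily and build up around it, so the software could score a responding ear as empty and obscure a genotype difference. Unless we inject a day earlier, I need the surroundings too.

1. I will set the field and stack depth to cover plenty of tissue beyond the ear.
2. There is no validated distance for expanding the mask, so I need pilot wild types given bacteria or buffer. I will plot macrophage density against distance from the wall, end the outer zone where the curves meet, and freeze that setting before looking at mutants.
3. I will export the inner count, the outer count and their sum for every well. The sum will be our primary readout.
4. The larger mask will pick up residents and cells answering the needle injury. I will handle those by calculating, for each genotype, net recruitment = mean infected sum − mean buffer sum.
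5. The age effect rests on qualitative imaging, with its size and cause unsettled. I will film several larvae from about one to five hours to see whether cells collect within my mask. I will also rerun the comparison with a thinner and a thicker zone, and look around any apparently empty infected ear myself.
6. If the mutant falls short, I will ask for total macrophage counts and a leukotriene B4 attraction test. Normal results would only argue against too few cells or a general failure to migrate. Since injury assays can disagree, we should also amputate tail fins of uninfected larvae of both genotypes at 3 dpf and count wound macrophages four hours later. Any specificity claim will cover only the stimuli tested.

Before reusing this pipeline for neutrophils, other microbes, other ages or later times, I will check again where the cells gather.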